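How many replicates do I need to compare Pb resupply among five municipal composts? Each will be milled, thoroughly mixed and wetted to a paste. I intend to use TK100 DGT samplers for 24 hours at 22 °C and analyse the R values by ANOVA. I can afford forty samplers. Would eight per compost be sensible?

Patchiness usually drives replicate numbers for compost, but your milling and mixing largely deal with it. Before counting, ask whether the device leaves its sample unchanged. One that releases a reagent can generate extra signal, and does so reproducibly, so replication only makes the wrong value more precise.

Your resin exchanges protons for cations. In soil this probably dislodges sorbed Pb, and R comes out around three to ten times higher than with Chelex. Compost may buffer better, but I wouldn't assume immunity. If the five differ in buffering, your ANOVA could detect their response to acid, and you would call it resupply.

Spend the first ten samplers on one Chelex and one TK100 per compost, deployed under identical conditions. A severalfold gap should be visible if the problem extends to your material. Use the remaining thirty as six Chelex replicates per compost, and run the ANOVA on Chelex R values. Buy further TK100 only if you also want Sr or isotope ratios.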